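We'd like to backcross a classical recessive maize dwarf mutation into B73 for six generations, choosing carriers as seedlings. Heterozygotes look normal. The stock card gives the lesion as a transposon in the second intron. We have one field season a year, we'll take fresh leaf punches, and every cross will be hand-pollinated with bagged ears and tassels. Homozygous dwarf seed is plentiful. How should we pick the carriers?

Stray pollen is what most people fear in a long backcross, but your bagging deals with that. The weaker link is that you would be following something invisible with only a historical label to say where it lies. Generations of growers can confirm a phenotype without anyone confirming the DNA change. Where label and genome disagree, the mutant chromosome may give exactly the product expected of a normal one.

For you, the label is that second-intron transposon. If it is wrong, real carriers could all test negative, and you might discard a good family and lose a year.

This is a reason to check, and no verdict on your stock. The precedent is ebony e^1 in Drosophila, where the annotated exon 2 insertion is unreliable for genotyping because homozygotes can give a wild-type-sized band. Results from different labs are mixed, and no cause is established. The way out in flies is e^11, with a deletion of about 500 bp and no detectable protein.

Before planting, germinate dwarf and B73 seed and amplify across the listed site in both. If dwarfs lack the normal band and you can sequence an insertion junction, use three primers. If they give the normal band, sequence both parents around the gene and choose a tightly linked polymorphism. Confirm that it distinguishes dwarfs, B73 and known F1 plants before selecting with it.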